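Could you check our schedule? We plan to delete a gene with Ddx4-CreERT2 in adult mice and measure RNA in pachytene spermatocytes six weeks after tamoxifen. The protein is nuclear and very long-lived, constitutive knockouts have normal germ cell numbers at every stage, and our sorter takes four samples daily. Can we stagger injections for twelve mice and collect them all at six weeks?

You are reading a triggered change once, after a long gap, which misleads if the affected material disappears meanwhile. Small clots injected into a rat's brain circulation, for instance, can be gone within a day.

In testes, that trouble arises when spermatocytes lose an essential protein within days and die unreplaced. Cells that escaped deletion take over, forcing an early harvest. It requires deficient cells to die or stall, and your constitutive knockouts show that they do neither. Waiting simply lets spermatogonial divisions dilute your durable protein.

Go ahead with three staggered batches, each containing two knockouts and two tamoxifen-treated controls, and collect each at six weeks.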